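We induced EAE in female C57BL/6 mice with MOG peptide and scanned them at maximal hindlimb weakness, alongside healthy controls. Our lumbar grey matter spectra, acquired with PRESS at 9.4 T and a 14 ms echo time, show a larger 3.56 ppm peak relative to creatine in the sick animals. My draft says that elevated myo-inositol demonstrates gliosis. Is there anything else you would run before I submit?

Yes, refit with a sequence-matched basis that includes glycine as well as myo-inositol. Glycine appears to dominate that peak in mouse lumbar grey matter, making it the likelier source of your increase. Fit through 4.2 ppm, and claim elevated myo-inositol only if its other resonances, including 4.06 ppm, also grow. If its Cramér-Rao bounds mostly exceed about 15%, its change is undetermined. Until then, write "probably glycine, with a possible myo-inositol contribution". Your mice may well have gliosis, but showing it takes separate evidence, such as astrocyte and microglial staining.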